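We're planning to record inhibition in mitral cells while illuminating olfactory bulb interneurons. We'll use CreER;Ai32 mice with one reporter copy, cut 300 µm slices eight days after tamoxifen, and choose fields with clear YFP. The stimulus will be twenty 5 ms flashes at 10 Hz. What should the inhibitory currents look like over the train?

Before predicting their shape, I'd ask whether a recently induced protein will be plentiful enough to work. Seeing a tag takes only enough molecules to detect, whereas changing a cell's behaviour may take far more.

Here YFP tells you that opsin is present, but your currents depend on its driving the interneurons. I suspect you'll see weak or absent responses, or ones that drop out during the train. You could mistake those for sparse wiring or synaptic depression.

In one spinal dorsal horn line, tamoxifen-induced Ai32 gives only subthreshold responses at a week and needs around three to become functional, probably because the channel accumulates gradually. Your cells and light may behave differently, so plan on at least three weeks and check directly. Patch labelled interneurons at several intervals after dosing, measuring photocurrent with a 500 ms step at −70 mV and then spiking from rest.

Count successes pulse by pulse at 0.1, 2 and 10 Hz, since even lifelong expression doesn't ensure that a population keeps up. Interpret the train only at an interval and rate where the last flash works as dependably as the first.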